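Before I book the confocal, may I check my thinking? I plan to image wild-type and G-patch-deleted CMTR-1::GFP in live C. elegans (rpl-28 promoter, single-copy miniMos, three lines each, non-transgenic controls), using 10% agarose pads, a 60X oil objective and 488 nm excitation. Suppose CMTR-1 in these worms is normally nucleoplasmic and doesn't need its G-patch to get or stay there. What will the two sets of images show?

I'll follow the protein from transgene to image. The rpl-28 promoter is strong and broadly active, so I wonder whether excess CMTR-1 could aggregate or spill into other compartments. That would require overwhelming its folding or nuclear import, which is unlikely from a single copy. Both constructs share the promoter, and three lines each should expose an unusual insertion.

Once made, the fusion is too large to diffuse readily through nuclear pores, and on your assumption both versions are imported and retained. Cleavage could release GFP into the cytoplasm, but it would have to be extensive to obscure the nuclear signal, and nothing here suggests that. Live mounting involves no fixation or washing to leave protein behind. At the detector, gut granules will add autofluorescence under 488 nm excitation, but they are cytoplasmic puncta that your non-transgenic controls will also show.

I therefore expect the two sets to look essentially alike, with green nuclei across many somatic tissues, diffuse nucleoplasmic signal, probably darker nucleoli and little cytoplasmic GFP. Brightness may vary between lines, but the deletion should not change the pattern. I would book the confocal.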